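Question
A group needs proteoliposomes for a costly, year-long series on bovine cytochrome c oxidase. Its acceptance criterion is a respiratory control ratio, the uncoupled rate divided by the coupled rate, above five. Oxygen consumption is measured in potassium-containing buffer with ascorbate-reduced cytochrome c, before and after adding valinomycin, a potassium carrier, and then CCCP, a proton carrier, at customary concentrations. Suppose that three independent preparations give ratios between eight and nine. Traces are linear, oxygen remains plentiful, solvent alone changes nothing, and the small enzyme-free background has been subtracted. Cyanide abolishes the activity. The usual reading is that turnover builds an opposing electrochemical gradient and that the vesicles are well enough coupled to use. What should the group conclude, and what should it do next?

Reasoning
Let's follow the enzyme into the electrode chamber and see whether anything could produce eight or nine without good coupling. After reconstitution, some oxidase faces outward in sealed vesicles, some faces inward, and some may sit in leaky vesicles or outside membranes altogether. Cytochrome c cannot cross the bilayer, so the inward-facing enzyme is essentially silent in both rates. That would matter for activity per molecule, but it does not inflate this ratio. Leaky vesicles and unincorporated enzyme run fast throughout, pulling the ratio towards one. Leaks from residual detergent would do the same.

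Now the accessible enzyme turns over, consuming internal protons and pumping others out. The interior becomes negative and alkaline, and turnover slows. Valinomycin lets potassium cancel the voltage, and CCCP lets protons return, so the rate should rise as observed.

Could the additions raise it some other way? Solvent alone does nothing. Ascorbate can consume oxygen without the enzyme, but that background is small and subtracted, and cyanide abolishes the activity. An error in the subtraction would matter most for the slow coupled rate, yet that rate would have to be about seventy percent higher to bring the ratio down to five. Direct stimulation of the oxidase is conceivable, but from what I know of these ionophores, customary doses would not give anything like eightfold activation. Any inhibition would make the result conservative.

Could the chamber have changed between measurements? Oxygen remains plentiful and the traces are linear, which argues against substrate exhaustion or gradual vesicle breakdown. Running short of reductant would in any case depress the later, uncoupled rate. A lucky batch is no explanation either, since three independent preparations agree.

So the alternatives either conflict with the observations or would make the vesicles look worse than they are. I am confident that turnover builds an opposing electrochemical gradient and that these proteoliposomes comfortably meet the criterion. The group should accept the preparation method and begin the series.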